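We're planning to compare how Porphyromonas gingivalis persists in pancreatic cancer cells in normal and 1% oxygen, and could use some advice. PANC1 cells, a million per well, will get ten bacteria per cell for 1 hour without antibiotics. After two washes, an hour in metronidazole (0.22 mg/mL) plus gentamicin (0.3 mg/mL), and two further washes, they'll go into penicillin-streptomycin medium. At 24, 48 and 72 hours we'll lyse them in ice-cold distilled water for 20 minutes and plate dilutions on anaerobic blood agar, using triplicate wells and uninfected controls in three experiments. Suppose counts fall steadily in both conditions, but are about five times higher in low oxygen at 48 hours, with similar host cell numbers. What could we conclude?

The detail to weigh is whether the colonies really come from inside the cells, since water lysis also recovers anything alive on their surfaces. Gentamicin is weak against anaerobes, and metronidazole works best when oxygen is scarce, so a few external bacteria could outlast the killing step. Such survivors would also tolerate 1% oxygen better than air, which would push in the direction of your result.

To explain a fivefold difference, however, they would have to make up most of the low-oxygen count at 48 hours. That is unlikely here. Your metronidazole concentration is roughly hundreds of times the usual inhibitory level for P. gingivalis, and this drug combination is standard for protection assays with the organism. Four washes remove most unattached bacteria. Anything left, or released later, then faces up to two days in penicillin, to which P. gingivalis is normally very sensitive, in a medium that supports it poorly. External bacteria are therefore unlikely to contribute much compared with those sheltered inside cells.

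You could reasonably conclude that viable intracellular P. gingivalis declines in PANC1 cells under both conditions, but that about five times as many culturable bacteria remain at 48 hours in 1% oxygen. Similar host cell numbers mean the difference is not simply due to having more cells to harbour them. Provided it holds across the three experiments, this supports better persistence in low oxygen. The falling counts show no net intracellular growth, and the experiment leaves open whether the benefit comes from less oxygen damage to the bacteria or from altered host defences.

Report colony-forming units per well and per host cell at all three times, and compare log-transformed counts using the three independent experiments as your replicates. The slopes will show whether the gap arose during the first day or continued to widen afterwards.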